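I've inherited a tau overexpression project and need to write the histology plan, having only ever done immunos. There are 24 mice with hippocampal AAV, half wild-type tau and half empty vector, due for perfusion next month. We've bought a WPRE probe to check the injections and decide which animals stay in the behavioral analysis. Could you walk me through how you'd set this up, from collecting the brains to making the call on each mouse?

I'd use WPRE in situ to map the injections, with human tau immunostaining on adjacent sections. First, check both vector maps. The empty vector must make a transcript containing the WPRE your probe recognizes. Even then, expect weaker, punctate signal if it has no open reading frame, probably because its RNA stays nuclear or decays faster, whereas tau RNA should fill cells. Judge location and spread rather than brightness, or you could exclude well-injected controls.

Assuming an RNAscope-style probe:

1. Pilot now on spare mice injected with each vector, allowing about three weeks for expression, plus an uninjected brain. Your pair may behave differently, so check both patterns with a nuclear counterstain and set a threshold that catches isolated puncta above background.
2. Write the inclusion rule before seeing behavioral results, stating that weak puncta count. For bilateral injections, a reasonable start is signal in the target subfield on both sides in at least three consecutive sampled sections, without major damage or off-target spread.
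3. Perfuse with PBS and fresh 4% PFA, postfix for 24 hours at 4°C, and sink in RNase-free 30% sucrose. Freeze in OCT using isopentane on dry ice.
4. Cut 14 µm coronal sections through the hippocampus onto Superfrost Plus slides in 12 series. Notch one hemisphere for orientation and store at -80°C.
5. Run one series using the kit's fixed-frozen protocol, mixing groups within batches. Include Ppib as the positive control and dapB as the negative. Baking for 30 minutes at 60°C and postfixing helps sections survive retrieval.
6. Stain neighboring series for human tau (HT7), phospho-tau (AT8) and NeuN, using a mouse-on-mouse block where needed. Separate slides avoid protease damage to your epitopes.
7. Scan whole sections at fixed settings and have two people score coded WPRE images, without the tau stains, which reveal the group (as the WPRE pattern may). Outline the territory containing labeled cells, since positive-pixel area also depends on cell filling.
8. Repeat any negative before excluding the mouse. Failed Ppib means a technical failure, whereas good Ppib with absent WPRE, even at high magnification, suggests a missed injection. Report exclusions by group, and don't exclude for neuronal loss that tau could have caused.

If the control makes no detectable WPRE RNA, use a shared reporter or a probe for shared vector DNA. Failing that, judge both groups by needle placement, so that they face the same standard.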